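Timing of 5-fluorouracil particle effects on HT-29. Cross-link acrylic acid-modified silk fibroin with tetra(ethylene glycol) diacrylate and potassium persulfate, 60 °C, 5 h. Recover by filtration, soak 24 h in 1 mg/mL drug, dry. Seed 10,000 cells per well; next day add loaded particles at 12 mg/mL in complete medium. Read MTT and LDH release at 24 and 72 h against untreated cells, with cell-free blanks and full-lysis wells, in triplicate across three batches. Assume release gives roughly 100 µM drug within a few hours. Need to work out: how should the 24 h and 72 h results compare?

Let's follow the drug first. Fluorouracil inhibits thymidylate synthase and enters RNA and DNA, so HT-29 cells stop multiplying well before their membranes fail. With release complete within hours, the time course mainly reflects that delayed response.

Could the carrier change this? At 12 mg/mL, acrylic acid groups could acidify the medium, and residual persulfate or acrylate could injure cells. Fibroin itself is generally well tolerated, and the day-long soak should remove some leachables. To erase the time difference, the carrier would have to kill most cells on the first day. Partial injury seems likelier and would preserve the order, but untreated wells cannot separate it from drug action. We should therefore check medium pH and include mock-soaked empty particles at 12 mg/mL and free drug at 100 µM.

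We expect a clearly stronger effect at 72 hours. As rough estimates, MTT should be 70–90% of control at 24 hours with little extra LDH, then 20–50% at 72 hours with increased LDH. MTT loss should exceed lysis because much of it reflects arrested growth, so each treatment and time needs its own full-lysis reference. Heavy LDH release at 24 hours would point to the carrier, and we should credit the drug only with the effect beyond empty particles.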